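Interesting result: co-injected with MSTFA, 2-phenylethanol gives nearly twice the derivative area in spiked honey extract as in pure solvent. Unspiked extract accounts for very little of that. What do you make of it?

Most likely this is matrix enhancement, with the solvent standard reading low. In order, I'd consider these causes:

1. Honey components mask active liner sites, so more analyte survives. A fresh deactivated liner should narrow the gap.
2. The matrix improves silylation by catalyzing it or holding the analyte with the reagent longer. Look for underivatized alcohol in the standard, and try more MSTFA or a little pyridine. A hot inlet may also drive off MSTFA before it reacts. Cooling doesn't always help, so compare the standard's area near 100 °C and at your usual setting.
3. The standard's solvent is wet or contains alcohol, consuming reagent. Remake it in dry extraction solvent.

To separate these, derivatize both solutions in vials at 60 °C for 30 minutes. If the gap closes, suspect inlet conversion or adsorption of the free alcohol. If it persists, check transfer losses and spike volumes. Meanwhile, quantify by standard addition or with deuterated 2-phenylethanol.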